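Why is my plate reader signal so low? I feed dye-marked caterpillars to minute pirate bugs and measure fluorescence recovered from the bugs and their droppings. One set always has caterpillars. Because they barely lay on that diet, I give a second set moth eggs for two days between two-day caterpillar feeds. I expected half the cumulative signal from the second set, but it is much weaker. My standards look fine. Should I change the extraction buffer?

The telling detail is that your bugs barely lay on caterpillars. Your reference set is chronically underfed and keeps attacking, while the other gets a rich meal often enough to wait out much of each caterpillar spell, probably on stored reserves.

Estimate relative dye intake by multiplying the fraction of time on caterpillars by the relative feeding rate during that time. A reasonable first guess is 0.5 × 0.3, or 15%. Your expectation of half assumes both sets are equally hungry.

That 0.3 has not been widely tested, so count before changing buffers. Give both sets the same generous number of larvae for several cycles, and start half the switching dishes on eggs. Tally live larvae at each transfer, allow for dead bugs, and subtract losses from dishes without bugs. Divide the switching set's consumption per caterpillar spell by the reference set's to get your own factor.

If fluorescence per larva eaten is similar, feeding explains the gap. If it differs, check for partly eaten larvae, then test extraction recovery.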